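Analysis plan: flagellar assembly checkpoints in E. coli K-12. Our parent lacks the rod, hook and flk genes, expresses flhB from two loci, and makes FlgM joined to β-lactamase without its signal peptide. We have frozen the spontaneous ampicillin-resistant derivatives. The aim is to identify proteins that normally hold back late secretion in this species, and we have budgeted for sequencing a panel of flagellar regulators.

The duplicated flhB masks the usual recessive mutants, so rare routes dominate. Perhaps half our isolates will be secY (prl) mutants exporting the unchanged reporter through Sec, although that Salmonella-based expectation may not transfer. A regulator panel would miss them.

We will therefore first delete fliP in every isolate and sequence secY wherever resistance persists. Where resistance disappears, we will sequence the original isolate's fliP, fliQ and fliR and test whether deleting fliK restores sensitivity. Partly defective pores probably slow FliK enough to trigger switching, so FliK dependence will not be read as evidence of an assembled structure.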